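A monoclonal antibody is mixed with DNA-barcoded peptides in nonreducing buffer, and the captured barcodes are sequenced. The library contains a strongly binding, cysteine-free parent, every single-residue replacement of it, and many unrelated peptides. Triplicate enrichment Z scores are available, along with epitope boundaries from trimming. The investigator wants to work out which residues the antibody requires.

Enrichment in PepSeq depends on the entire peptide, including residues the antibody never touches. A variant's score can therefore be pictured as wild-type Z multiplied by an epitope factor and a context factor. Reading every decrease as a lost contact wrongly fixes the context factor at one.

In the flanks the epitope is intact, so dividing variant Z by wild-type Z isolates context. Group these ratios by the residue introduced. Expect cysteine to fall below one wherever it sits, although dimerisation might have suggested a gain. Its median ratio estimates the penalty. The remaining ratios can scatter widely in both directions, without a consistent amino acid trend, and show how far context alone moves a score. This grouping also checks the cysteine expectation, which has limited support and no confirmed mechanism.

It follows that a required residue should reveal itself through many different replacements. Call it critical when at least 12 of 19 give mean Z below 5, never from cysteine alone, and verify that it lies inside the trimmed boundaries.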